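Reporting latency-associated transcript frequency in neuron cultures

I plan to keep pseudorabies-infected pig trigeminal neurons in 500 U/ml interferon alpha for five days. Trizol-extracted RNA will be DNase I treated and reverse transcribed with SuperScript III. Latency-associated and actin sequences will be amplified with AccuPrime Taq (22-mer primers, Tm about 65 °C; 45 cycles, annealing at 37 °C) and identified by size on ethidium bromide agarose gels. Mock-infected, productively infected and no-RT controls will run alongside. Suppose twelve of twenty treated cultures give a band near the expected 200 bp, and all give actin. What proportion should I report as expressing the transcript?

Let's start with what a band has to mean. Twelve of twenty is 60%, provided each band really is the latency-associated sequence, and our only evidence for that is its size.

Now we put two numbers side by side: primer Tm about 65 °C, annealing at 37 °C. At 28 degrees below the Tm, a partial match at the 3′ end can prime in many places in pig cDNA. Once extended, those products carry perfect primer sites, and 45 cycles can make even rare events visible. AccuPrime's hot start and accessory proteins help, but we can't expect them to cover that gap. Short products amplify best, and agarose barely separates 180 from 220 bp, so an impostor is quite plausible, especially when the true target is scarce. Each one moves our estimate by five percentage points.

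Would the controls catch it? Actin shows only that we have amplifiable cDNA, and no-RT reactions can't reveal mispriming on cDNA. Clean mock cultures would help, but unless they also receive five days of interferon, they lack the induced transcripts present in our samples. Nor would a band in productively infected cultures identify the bands in treated ones.

We also need to consider strand. The pseudorabies latency transcript runs antisense to EP0 and IE180, so if our amplicon lies in an overlap and we use random or oligo-dT priming, lytic RNA could give exactly the right product.

So we shouldn't report 60% as expressing the transcript. We have twelve cultures with an unidentified band, and the true proportion, which may well be lower, needs another test. We should repeat all twenty with strand-specific reverse transcription, annealing optimised around 58 to 62 °C and an interferon-treated mock. We then confirm products by sequencing or an internal probe and report the confirmed number out of twenty.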